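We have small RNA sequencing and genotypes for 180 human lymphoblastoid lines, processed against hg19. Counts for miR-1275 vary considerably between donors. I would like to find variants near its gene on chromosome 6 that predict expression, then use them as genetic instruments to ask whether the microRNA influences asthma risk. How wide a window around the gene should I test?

Confirm that chromosome 6 supplies your counts before choosing any window. The miR-1275 sequence also matches transcribed ribosomal repeats, mostly missing from hg19, so reads from elsewhere could be credited to that gene and weaken your instruments.

Search a complete assembly with the mature sequence and realign, preserving multimapping and ribosomal reads. Extra matches are only possible sources. Reports conflict, and the annotated gene may provide essentially everything in some cells. Check by comparing mature RNA in sequence-verified deletion clones with their parental lymphoblastoid line. Substantial loss supports testing nearby variants as planned.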